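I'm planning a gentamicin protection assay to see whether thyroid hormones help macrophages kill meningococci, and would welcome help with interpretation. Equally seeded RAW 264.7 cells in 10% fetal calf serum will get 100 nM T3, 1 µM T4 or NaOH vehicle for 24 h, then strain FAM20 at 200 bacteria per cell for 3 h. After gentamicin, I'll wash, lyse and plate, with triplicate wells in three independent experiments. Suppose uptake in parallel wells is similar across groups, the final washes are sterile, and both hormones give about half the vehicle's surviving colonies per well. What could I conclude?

What I would be counting is bacteria that entered a macrophage, stayed sheltered from gentamicin, remained in the well and could still grow. Similar uptake argues against reduced entry, and sterile washes argue against extracellular survivors. If the hormones did nothing to the bacteria's fate after entry, I would expect similar counts.

Could the hormones simply give me more viable macrophages? More cells would tend to shelter more bacteria, raising the colonies per well. With similar uptake per well, the starting intracellular load is matched anyway, and 24 hours of hormone is unlikely to change cell numbers greatly. That does not explain a halving.

The opposite possibility fits the direction better, since dying or detached macrophages lose their bacteria to gentamicin or the washes, and 200 bacteria per cell is a heavy challenge. However, the hormones would have to cause the loss of about half the infected cells beyond that seen with vehicle, after uptake had been comparable. These doses are not ordinarily cytotoxic, so I consider that unlikely. A viable cell count at lysis would check it.

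Gentamicin can also enter by pinocytosis, but the hormones would need to increase its intracellular action substantially. With a conventional short exposure and no sign of increased bacterial uptake, I see little reason to expect that.

I would conclude that T3 and T4 pretreatment roughly halves the survival of internalized FAM20 in RAW 264.7 cells, most plausibly through better intracellular killing. A single endpoint cannot separate killing from restrained growth, so I would add a time course before claiming a faster killing rate.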